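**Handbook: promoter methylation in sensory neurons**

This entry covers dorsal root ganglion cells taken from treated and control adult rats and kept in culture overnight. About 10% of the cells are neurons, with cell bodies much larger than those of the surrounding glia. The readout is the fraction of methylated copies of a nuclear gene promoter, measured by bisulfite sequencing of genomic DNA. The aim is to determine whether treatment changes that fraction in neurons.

Purify the neuronal nuclei before extracting DNA, as you would for any minority cell type. Purification can be unnecessary when these cultures are used for oxygen consumption or acidification. Neurons can dominate those rates, probably through their size, which is verified by assaying sister wells with the neurons washed away. Here the material is nuclear DNA. A large diploid neuron supplies two copies of an autosomal promoter, just as a small glial cell does, so about nine tenths of an unsorted sample would be non-neuronal.

1. Harvest one treated and one control culture together. This keeps day-to-day differences in handling from looking like a treatment effect.

2. Release the nuclei in cold lysis buffer and filter the suspension. Working with nuclei helps separate neurons from the satellite glia that cling to them.

3. Stain with a NeuN antibody and DAPI, keeping an aliquot without the antibody. DAPI distinguishes nuclei from debris, and the aliquot helps set the NeuN gate.

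4. Sort single NeuN-positive nuclei. Exclude doublets, because an attached glial nucleus brings as much DNA as the neuronal one.

5. Reanalyze a little of each sorted sample and record its purity. Unequal contamination between groups could mimic a methylation change.

6. Extract and quantify the DNA, then convert matched amounts with bisulfite. Include an unmethylated control, since incomplete conversion reads as methylation.

7. Amplify and sequence both groups in the same batch. Use enough input DNA, because extra reads cannot make up for having too few starting molecules.

8. Calculate the methylated fraction for each rat and compare within the pairs prepared together. The animal received the treatment, so it is the unit of replication.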